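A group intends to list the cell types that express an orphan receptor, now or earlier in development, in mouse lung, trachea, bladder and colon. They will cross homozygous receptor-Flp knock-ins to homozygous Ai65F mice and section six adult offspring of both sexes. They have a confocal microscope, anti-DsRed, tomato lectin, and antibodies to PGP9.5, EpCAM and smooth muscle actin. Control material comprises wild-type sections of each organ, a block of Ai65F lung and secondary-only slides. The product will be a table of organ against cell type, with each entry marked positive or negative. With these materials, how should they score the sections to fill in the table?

Every offspring will carry one Flp allele and one copy of Ai65F, so tdTomato should mark cells that expressed the receptor, along with their descendants. The cross produces no Flp-negative littermates. Cell identity is manageable with the available stains and morphology: EpCAM for epithelium, PGP9.5 for nerves and neuroendocrine cells, actin for smooth muscle, and lectin for vessels, allowing for its binding to some epithelia.

Suppose bladder smooth muscle or colonic nerves are red in all six mice. Wild-type sections would exclude autofluorescence and, when stained, nonspecific anti-DsRed binding. Secondary-only slides would exclude the secondary antibody. But tdTomato made without Flp, through leakage past the stop cassette, would pass both controls and could recur in every animal. The reporter has a strong promoter whose activity varies among cell types, and antibody amplification can make slight leakage look convincing. Only reporter-bearing tissue without Flp tests this, and the group has that for lung alone. A clean lung cannot vouch for detrusor, urothelium or enteric neurons. Leakage is only a risk, but it would turn directly into false entries in a binary table.

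An unlabelled cell type could reflect weak or brief receptor expression that never triggered recombination, or rare cells missed in sectioning. Labelled cells elsewhere would show that the reporter and stain work, but a negative will still mean only that no labelling was detected.

The present materials support scoring the lung. Before scoring the other three organs, they should collect trachea, bladder and colon from Flp-free Ai65F adults of both sexes, using the colony that supplies the breeders, and stain and image them identically. Homozygotes will serve as a conservative control. Where the matching control cell type is dark, reproducible labelling in the offspring earns a positive. Where it is labelled, they should enter a positive only if the offspring's cells are clearly brighter or more frequently labelled, and otherwise leave the entry unresolved. Cell types that are present but unlabelled in the offspring get a negative.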